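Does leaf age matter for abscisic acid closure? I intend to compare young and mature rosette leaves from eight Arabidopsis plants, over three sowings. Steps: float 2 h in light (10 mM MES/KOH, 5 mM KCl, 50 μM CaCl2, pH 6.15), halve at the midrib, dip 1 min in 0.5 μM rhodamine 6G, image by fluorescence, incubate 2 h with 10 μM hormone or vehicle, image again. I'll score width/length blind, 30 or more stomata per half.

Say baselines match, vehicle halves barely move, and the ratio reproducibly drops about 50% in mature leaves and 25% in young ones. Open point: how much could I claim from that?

Because the guard cells are stained before they respond, the dye deserves consideration. Rhodamine 6G is a lipophilic cation that can accumulate in mitochondria and impair energy metabolism, and stable vehicle halves would not strictly exclude an effect on closure. However, the exposure is one minute at 0.5 μM on otherwise intact leaf tissue, followed by two hours without added dye. To create this result, it would have to halve the response selectively in young leaves while leaving their resting apertures undisturbed. Mature leaves given the same dip close strongly, so an effect that large and selective is unlikely.

Hormone delivery could also vary with age, since abscisic acid must enter through the cuticle, pores or cut edge. However, 10 μM for two hours is a generous exposure, the pores start equally open, and young leaves generally have no stronger cuticular barrier. Poor entry is therefore an unlikely explanation for their weaker response.

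Finally, young leaves contain more developing stomata, whose geometry could affect width/length. Matching baselines and comparison within each leaf make a purely geometric twofold difference unlikely, provided fully formed pores are scored. If younger guard cells close less because they are still maturing, that is part of the age effect being measured.

The result would support the claim that leaf age matters under these conditions: stomata of young rosette leaves close less in response to applied abscisic acid, with about half the proportional fall in width/length seen in mature leaves after two hours at 10 μM. One dose and one time point cannot distinguish lower sensitivity from slower closure or a smaller maximum response, which would need a dose series and time course. Claims about water loss or drought responses in whole plants would need separate measurements.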